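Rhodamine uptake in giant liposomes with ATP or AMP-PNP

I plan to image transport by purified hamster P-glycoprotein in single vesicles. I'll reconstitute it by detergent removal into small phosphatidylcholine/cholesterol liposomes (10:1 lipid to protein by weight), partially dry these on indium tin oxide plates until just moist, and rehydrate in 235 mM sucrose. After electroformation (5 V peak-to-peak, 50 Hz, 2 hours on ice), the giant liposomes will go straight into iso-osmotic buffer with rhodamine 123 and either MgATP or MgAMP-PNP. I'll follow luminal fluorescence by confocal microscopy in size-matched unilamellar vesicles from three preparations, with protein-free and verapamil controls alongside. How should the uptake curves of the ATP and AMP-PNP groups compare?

The comparison depends first on how much P-glycoprotein survives electroformation. Complete drying can denature membrane proteins, but your film stays moist and the vesicles grow on ice. With electrodes roughly a millimetre apart, the field induces only tens of millivolts across a typical giant vesicle, well below electroporation levels. Some activity may be lost, but your loading is generous, at roughly a thousand transporters per square micrometre if the starting ratio carries through. Even with a tenth of those active and correctly oriented, one dye molecule pumped per transporter every ten seconds would add roughly 0.3 µM per minute to a vesicle of 10 µm radius. Inactivation would have to be nearly complete to erase that signal.

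Mixed orientation might seem to set inward against outward pumping. However, ATP cannot readily cross the bilayer, so it powers only transporters with their nucleotide-binding domains outside, and these pump into the lumen. Rhodamine 123 also enters passively, but slowly enough that pumping should show above it, and the AMP-PNP group measures that background in matching membranes.

I expect luminal fluorescence to rise faster and reach higher levels with ATP, bending towards a plateau as back-leak grows. AMP-PNP does not support transport cycling, so it should give a shallow passive rise, near or somewhat above the protein-free curve. Verapamil should pull the ATP curve towards that baseline. Compare initial slopes, measured away from the bright membrane rim, and read their difference as ATP-dependent transport by the protein that remains active.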